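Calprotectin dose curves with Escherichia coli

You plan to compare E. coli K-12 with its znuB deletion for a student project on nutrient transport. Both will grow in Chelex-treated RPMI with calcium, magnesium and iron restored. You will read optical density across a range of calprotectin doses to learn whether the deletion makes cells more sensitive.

Overlapping curves here could conceal a real defect. In Acinetobacter baumannii ATCC 17978, leaving manganese and zinc both scarce in this medium makes wildtype grow poorly too, hiding ΔznuB's extra sensitivity. Adding manganese exposes it.

That remedy is unproven in E. coli, and results differ between labs, so treat it as your starting point. Compare wells given neither metal, manganese, zinc and both, each metal at 25 µM, and check that manganese opens a gap between the strains that zinc closes. Run the main dose curves with 25 µM manganese and no added zinc.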